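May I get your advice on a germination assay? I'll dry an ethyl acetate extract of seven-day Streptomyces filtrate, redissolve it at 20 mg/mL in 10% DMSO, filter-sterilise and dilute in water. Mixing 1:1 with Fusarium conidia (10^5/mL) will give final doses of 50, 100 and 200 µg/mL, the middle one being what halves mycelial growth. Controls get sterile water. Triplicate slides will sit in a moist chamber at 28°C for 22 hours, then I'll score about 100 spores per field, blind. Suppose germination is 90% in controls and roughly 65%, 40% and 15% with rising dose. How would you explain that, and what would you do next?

Germination falls steadily as the dose rises, which looks like an inhibitor in the extract. Your controls get only water, though, and DMSO rises along with the extract, so let me work out how much the spores actually see. Going from 20 mg/mL to 200 µg/mL is a hundredfold dilution, and the stock is only 10% DMSO. That leaves 0.1% at the top dose, and 0.05% and 0.025% at the others. It generally takes DMSO at roughly a percent or more to hinder fungal germination appreciably, so these traces would not take you from 90% to 15%. The water control is adequate for reading this result.

Now for the size of the effect. Relative to the control, your three doses inhibit germination by about 28%, 56% and 83%. Half inhibition falls between 50 and 100 µg/mL, at roughly 90 µg/mL. That is close to the dose that halves mycelial growth, so the two stages seem about equally sensitive. The high control germination tells you that the conidia and chamber conditions are good, and differences this large are well beyond the counting error on about 100 spores, which is roughly five percentage points per field.

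What a count at 22 hours leaves open is whether the ungerminated spores are dead or just held back. I would go there next: wash treated and control conidia, transfer them to fresh medium, and see whether they recover. Then I would run a wider dose series with independent culture batches to refine the EC50, and fractionate the extract, using this assay to follow the activity.

My explanation is that your Streptomyces filtrate contains ethyl acetate-extractable metabolites that inhibit Fusarium germination in a dose-dependent way, with an EC50 of roughly 90 µg/mL, and the washout test is the next experiment.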